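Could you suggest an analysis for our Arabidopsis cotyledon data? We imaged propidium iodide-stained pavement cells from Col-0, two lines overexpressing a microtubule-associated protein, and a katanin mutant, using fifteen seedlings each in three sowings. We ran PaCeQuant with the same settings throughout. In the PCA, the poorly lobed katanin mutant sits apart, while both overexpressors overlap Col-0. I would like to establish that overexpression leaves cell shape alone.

Each row of your data exists because PaCeQuant succeeded in outlining a cell. It can be less successful with large, highly lobed cells, so a line that makes more of them may be represented mainly by its most ordinary cells. Reduced lobing stays visible, which means your katanin control establishes sensitivity in that direction only. Direct tests against Col-0 on the same table would inherit any bias, so I would proceed as follows.

1. Display the detected outlines over the original images. Tally the complete, in-focus cells that were skipped or fragmented in each line, and note their shapes.
2. Build an independent sample, which is the decisive step. Have a colleague code the filenames, draw a diagonal through each field in ImageJ, and outline every complete, in-focus cell touching it. About 60 to 100 cells per genotype per sowing, spread over your fifteen seedlings, is workable.
3. Obtain area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). More lobing generally lowers both ratios.
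4. Plot the two methods together for each genotype, watching the largest and least circular cells. The diagonal itself enriches for large cells, so also ask whether the traced cells PaCeQuant missed differ from the traced cells it found. Different values for the same cell point to boundary placement.
5. Calculate each line's difference from Col-0 with both methods, using seedlings as replicates and accounting for sowing. If recovery depends on shape or the estimates diverge, report the semi-manual measurements.
6. Keep the PCA, lobe counts and lobe widths, stating that they cover detected cells only. Write that lobing is unchanged only if the semi-manual confidence interval rules out a biologically meaningful shift.

Support for this bias is narrow, and the explanation rests on visual inspection. PCA can also bury a small shift unaided, and your lines may really be normal. If almost every eligible cell is correctly outlined and the methods agree over all shapes, you can rely on PaCeQuant.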